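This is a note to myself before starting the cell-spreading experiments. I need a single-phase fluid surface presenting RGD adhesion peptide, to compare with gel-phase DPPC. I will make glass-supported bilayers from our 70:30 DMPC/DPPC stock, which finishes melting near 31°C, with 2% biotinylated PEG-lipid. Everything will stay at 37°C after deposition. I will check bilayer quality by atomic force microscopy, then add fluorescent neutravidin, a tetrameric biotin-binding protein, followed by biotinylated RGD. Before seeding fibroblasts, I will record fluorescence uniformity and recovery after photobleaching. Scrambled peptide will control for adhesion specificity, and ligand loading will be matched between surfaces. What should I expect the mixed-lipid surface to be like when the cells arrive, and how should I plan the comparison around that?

At 37°C the bare mixture is about six degrees above the end of melting, so it should be a single fluid phase. Cooling is excluded by the protocol. Glass can shift the transition somewhat, but residual gel patches or holes should appear in the planned atomic force microscopy.

The cells, however, meet a surface that has been modified after that inspection. At roughly 0.6 square nanometres per lipid, 2% biotin gives one site per 30 square nanometres, about the footprint of neutravidin. The protein could therefore form a crowded layer, with each tetramer able to tie two lipids together. Crosslinking and crowding can promote demixing in a membrane near a phase boundary. If the unspecified PEG-lipid anchor has long saturated chains, as many do, gathering it could recruit DPPC into ordered patches directly beneath the RGD. The PEG spacer may weaken this coupling, but does not exclude it.

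Would the later checks notice? Domains below optical resolution would look uniform. Bleached fluorescence would also recover if small domains diffused or exchanged material through a continuous fluid phase. A large immobile fraction would be a warning, but good recovery fits both a homogeneous membrane and a finely divided one. Scrambled peptide tests specificity, and matched loading fixes only average density, so neither separates them. Fibroblasts could then spread on clustered, relatively resistant anchors, and the result would be wrongly attributed to a uniform fluid.

The expectation is a mostly fluid, optically even surface with a real risk of protein-induced nanoscale domains. Their formation is uncertain, but the present checks could clearly miss them.

Before any seeding, atomic force microscopy should therefore be repeated on the finished neutravidin and RGD surface, in liquid at 37°C, looking against the bare images for patches larger than individual proteins. If the coating is even and recovery nearly complete, the comparison with DPPC can proceed. If patches appear, the fluid arm should be remade from a low-melting lipid such as DOPC, at matched ligand loading, and accepted on the same test.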